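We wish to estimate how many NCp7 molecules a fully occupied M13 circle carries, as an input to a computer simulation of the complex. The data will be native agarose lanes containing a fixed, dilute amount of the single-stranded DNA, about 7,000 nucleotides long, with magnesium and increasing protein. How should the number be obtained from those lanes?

Begin with what sets migration. Bound protein adds mass and masks charge, which slows DNA, while a smaller coil passes through agarose more easily. For NCp7 on these circles, shrinkage wins. Mobility therefore rises with occupancy and levels off at saturation.

Compact particles also aggregate, more slowly, producing smears and well signal. Since that material contains many circles per particle, the usual measurement of retarded DNA cannot locate saturation of one circle.

It follows that the useful quantity is the forward shift, S = (d − d₀)/d₀, where d is the distance travelled by the fast band and d₀ that of identically incubated free DNA. Plot S against added protein and take P, the concentration at which the plateau begins. With nucleotide concentration N, and most of the protein bound, each circle carries roughly 7,000 × P/N proteins. Saturation near one per 8–10 nucleotides corresponds to about 700–900.

Titrate on 1 ng/µL DNA, making N about 3 µM, with 100 mM NaCl and 1 mM MgCl₂. Dilute both partners together if lanes smear, and take the simulation's input from the fast band's plateau.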